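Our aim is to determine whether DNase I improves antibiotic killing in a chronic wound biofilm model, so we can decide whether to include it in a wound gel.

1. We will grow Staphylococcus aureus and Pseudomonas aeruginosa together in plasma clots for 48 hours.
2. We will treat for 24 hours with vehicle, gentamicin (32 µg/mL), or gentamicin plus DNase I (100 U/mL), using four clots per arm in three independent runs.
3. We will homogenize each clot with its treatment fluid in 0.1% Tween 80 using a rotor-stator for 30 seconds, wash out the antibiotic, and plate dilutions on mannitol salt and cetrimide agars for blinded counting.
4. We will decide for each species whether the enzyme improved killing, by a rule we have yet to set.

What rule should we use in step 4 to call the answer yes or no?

The natural rule is a tenfold drop in colonies with the combination compared with gentamicin alone. Before accepting it, I need colonies to represent survivors equally well in both arms. Homogenizing each clot with its fluid means that released bacteria are not mistaken for dead ones. Washing deals with gentamicin carryover, and blinding deals with counting bias.

I am less sure about the 30 seconds in Tween. A clump of fifty live cells makes one colony, and nothing here shows that this treatment breaks a biofilm into single cells. S. aureus clumps strongly in plasma, and extracellular DNA helps hold both species together. If DNase makes their aggregates easier to break, it raises the colonies obtained per survivor. Tenfold better killing with tenfold smaller clumps would read as no benefit, and a useful ingredient would be discarded. I cannot tell how large this bias is, but it follows directly from what the enzyme is meant to do.

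A DNase-only arm would not fully correct it, because dispersal and killing could cancel there too, and gentamicin survivors may be concentrated in the tightest aggregates. More replicates would only measure the biased difference more precisely. The remedy belongs in step 3.

I would therefore give every washed homogenate the same brief DNase digestion, with calcium and magnesium, before dilution. With gentamicin already removed, this should even out dispersal without adding much killing. I would also confirm by microscopy in a pilot that both gentamicin arms yield mostly single cells and similarly small clusters, since fibrin may hold clumps together regardless.

Once recovery is comparable, I would average the log counts of the four clots in each arm and subtract the combination from gentamicin alone, giving three independent differences per species. Call it yes if the mean is at least one log and its 95% confidence interval excludes zero, taking one log as my judgement of a benefit worth formulating. Call it no worthwhile benefit if the whole interval lies below one log, and inconclusive otherwise.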